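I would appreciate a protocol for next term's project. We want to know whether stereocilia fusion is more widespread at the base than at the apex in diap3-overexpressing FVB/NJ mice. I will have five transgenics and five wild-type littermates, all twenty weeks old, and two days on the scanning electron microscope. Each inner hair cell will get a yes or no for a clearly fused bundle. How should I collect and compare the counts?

Standard scanning microscopy will answer this. Twenty weeks would be an awkward age for judging cuticular plate swelling, since wild types in one FVB/NJ colony have enlarged, knobbed plates by four months that area scoring cannot tell from mutant ones. You are recording clear bundle fusion, which is read directly from the stereocilia and does not depend on plate size. Your littermates provide the right comparison.

Start by writing a definition of fusion, such as two or more stereocilia merged into a shared shaft with no visible boundary. Stereocilia that merely lean together should not qualify. Decide now how to handle obscured or broken bundles, and list missing cells separately.

Prepare one cochlea per mouse, carrying both genotypes through fixation, drying and coating side by side. Choose an apical and a basal window at fixed percentages of cochlear length. Within each, photograph consecutive inner hair cells so that striking examples do not steer your sampling. Keep the viewing angle consistent and use enough magnification to resolve individual shafts. Image some of each genotype on each day.

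Ask someone to code the files before you score them. For every window, divide the number of cells with clearly fused bundles by the number whose bundles you could assess. Let the bundle alone determine the answer, so that a cell with separate stereocilia gets a no whatever its plate looks like.

After decoding, subtract the apical fraction from the basal fraction within each mouse. The five transgenic differences estimate the gradient you are asking about. Compare them with the five wild-type differences to see how much of that gradient is associated with the transgene. Show each animal's values and a confidence interval, because neighboring cells are not independent replicates.

You have no need to section the plates for this question. Keep your two microscope days and run the count with these ten animals.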